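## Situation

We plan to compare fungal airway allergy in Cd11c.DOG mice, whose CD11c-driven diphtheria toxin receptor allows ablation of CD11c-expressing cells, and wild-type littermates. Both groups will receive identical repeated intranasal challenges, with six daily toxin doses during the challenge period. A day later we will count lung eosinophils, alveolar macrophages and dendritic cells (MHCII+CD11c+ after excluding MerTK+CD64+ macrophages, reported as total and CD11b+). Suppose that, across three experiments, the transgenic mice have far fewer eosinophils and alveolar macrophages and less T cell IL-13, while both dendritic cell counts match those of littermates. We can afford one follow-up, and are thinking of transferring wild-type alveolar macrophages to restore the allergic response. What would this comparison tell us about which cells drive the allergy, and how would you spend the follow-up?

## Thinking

The tempting reading is that macrophages fell, dendritic cells did not, and so macrophages drive the allergy. That rests on the normal dendritic cell count, so I need to ask what produces it. A cell only has to be in the lung a day after the last dose and display the gating markers. It need not have been there during the challenges, or do the same job as its counterpart in a littermate.

Could macrophages be filling the gate? The MerTK and CD64 exclusion makes that unlikely for mature ones. Could toxin alone suppress the response? Provided the littermates received it too, as I read the plan, that is covered.

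Replacement is harder to dismiss. I know that lung dendritic cells are replenished from precursors within days, especially during inflammation, whereas alveolar macrophages recover slowly. Both could have been killed, with only the macrophages still missing at harvest. Moreover, CD11b-positive dendritic cells are a mixture. The subset associated with type 2 responses, often marked by CD301b, could stay depleted while immature or inflammatory cells make up the numbers. Both reported counts would then look normal despite loss of the relevant cells.

Reduced T cell IL-13 fits that possibility, since alveolar macrophages are generally poor at stimulating T cells, although they could help indirectly. Some activated T cells also express CD11c. The comparison therefore shows that a toxin-sensitive population supports the allergy, without identifying it.

Would the transfer resolve this? A rescue would show that added macrophages can boost the response, but a failure could mean either poor engraftment or the wrong cell. I think failure is more likely, which makes it a poor use of my only experiment.

I would spend the follow-up repeating the depletion and resolving dendritic cell subsets, including CD301b-positive cDC2s, in lung and draining node, midway through dosing and at the original endpoint. My moderately confident bet is that a missing subset is hidden within the normal totals. Finding one would nominate a driver without proving it, while intact subsets at both times would strengthen the macrophage case.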